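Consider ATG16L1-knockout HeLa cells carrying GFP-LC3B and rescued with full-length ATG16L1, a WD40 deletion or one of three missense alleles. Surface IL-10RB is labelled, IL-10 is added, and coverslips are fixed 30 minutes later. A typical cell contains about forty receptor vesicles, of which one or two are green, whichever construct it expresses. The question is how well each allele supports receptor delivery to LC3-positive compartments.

Let vesicles reach LC3 at rate k and remain for time t. A fixed cell displays roughly k × t + b overlaps, where b is chance. Two alleles therefore differ by (k₁ − k₂) × t, which vanishes when t is short, as it probably is here.

To lengthen t, apply 75–100 nM bafilomycin A1 for one to two hours before IL-10, and throughout stimulation. This requires that delivery survive the drug. For IL-10RB it does, unlike V-ATPase-driven lipidation, although both need the WD40 domain. Timing is poorly established, so verify that full-length and deletion cells separate.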